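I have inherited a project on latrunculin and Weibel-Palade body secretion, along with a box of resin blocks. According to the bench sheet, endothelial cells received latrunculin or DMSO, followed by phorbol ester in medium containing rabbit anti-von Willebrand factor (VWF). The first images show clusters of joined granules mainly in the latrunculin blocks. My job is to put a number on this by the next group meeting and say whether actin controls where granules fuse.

A quick count would credit latrunculin with an effect that may require the antibody too. Antibody traps VWF at exit sites. Alone it changes little, so the DMSO blocks cannot reassure me. Combined with actin disruption, it can take cumulative fusion from roughly a tenth of events to about half. Nor can I appeal to longer opening, since cytochalasin alone leaves granules open for minutes without that rise. The likelier explanation is that retained cargo stalls clathrin-mediated retrieval, leaving fusion machinery behind.

I therefore need new samples.

1. I will prepare DMSO and latrunculin dishes, each stimulated with and without antibody. This matters most.
2. After fixation, I will label external VWF on unpermeabilised cells with antibody and 10 nm gold.
3. Through serial sections, I will score the fraction of fused granules clearly touching another granule. Latrunculin minus DMSO without antibody is the drug's own effect. The same difference with antibody, minus that effect, is the interaction.
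4. I will count clathrin-coated buds connected to each fused granule in at least one section, ignoring uncoated tubules. Extra buds could mean slower scission rather than more endocytosis.
5. I will test retrieval with 25 µM Dynasore, added 15 minutes beforehand, and separately with AP-2 depletion, confirming that transferrin uptake is blocked. Both should increase cumulative fusion. Depletion also raises granule number, so I must compare fractions.
6. I will check fusion order by imaging fluorescent VWF live without antibody, expecting lower values because emptied granules become invisible.

If the effect persists without antibody, this artefact is excluded, although latrunculin might itself hinder release or retrieval. The evidence behind my expectations is thin, contact only approximates fusion, and leftover fusion machinery has not been shown directly. My own four arms will have to decide.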